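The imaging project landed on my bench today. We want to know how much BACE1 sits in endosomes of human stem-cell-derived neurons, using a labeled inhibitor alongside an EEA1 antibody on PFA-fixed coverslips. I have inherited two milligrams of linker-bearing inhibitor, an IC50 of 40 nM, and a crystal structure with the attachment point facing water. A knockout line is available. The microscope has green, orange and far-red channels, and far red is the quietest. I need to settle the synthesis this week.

My first instinct is Alexa647, but that judges the dye only as a light source. It will be about half of the finished molecule, and an attachment point facing water does not stop it from affecting binding. On a BACE1 inhibitor, Alexa488 or Alexa568 can improve potency while Alexa647 reduces it, leaving a gap of a hundredfold or more. Shape and charge might explain this, though the mechanism is unproven. Binding has to come first.

First, I will make the Alexa488 conjugate and move far red to the antibody, where it poses no such problem. Alexa568 is the fallback, as it seems more prone to sticking to other proteins.

Second, I will put parent and conjugate on the same activity plate, because numbers from different methods can disagree widely. Wells with probe alone will show whether its fluorescence distorts the readout. I will also look for a slow component by fluorescence correlation spectroscopy after adding BACE1.

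Third, I will work out occupancy from c/(c + Kd), remembering that IC50 is only a guide to Kd. If free probe is 200 nM, a Kd of 5 nM would fill about 98% of sites. A Kd of 600 nM would fill a quarter, before any rinsing.

Fourth, I will test our own fixed neurons, starting at 100 to 300 nM for 15 minutes at room temperature and pH 7.4, then adjusting for contrast. Bright live overexpressers would prove little, since a weak probe can manage those and fail after PFA.

Fifth, I will stain unfixed sister coverslips. If they alone light up, I will try adding probe before the fixative. Knockout neurons and neurons pretreated with about 2 µM unlabeled inhibitor must both lose the signal.

I am borrowing a ranking from one inhibitor and linker, and even a rhodamine can spoil binding. Endosome measurements will wait until these checks pass.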